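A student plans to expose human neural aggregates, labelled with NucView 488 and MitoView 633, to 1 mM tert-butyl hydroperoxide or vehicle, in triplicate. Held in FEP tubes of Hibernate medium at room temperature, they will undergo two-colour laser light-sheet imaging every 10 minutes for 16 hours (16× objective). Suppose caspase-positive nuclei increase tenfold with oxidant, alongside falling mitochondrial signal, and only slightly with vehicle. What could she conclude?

Let's go through what these cells meet besides the oxidant, starting with light. Excited dyes can generate reactive oxygen, and we are taking about 97 stacks in two colours, so imaging could itself cause apoptosis. But a light sheet confines exposure largely to the plane being viewed, and our vehicle aggregates receive the same dyes and illumination. Their slight rise shows how little damage all that causes alone. Light could sensitise cells to peroxide, but 1 mM tert-butyl hydroperoxide is already a strong insult, so we hardly need that interaction to explain the death.

Next come the surroundings. FEP is chemically inert, and Hibernate is designed to maintain neural cells without added carbon dioxide. Room temperature slows enzymes, while confinement could limit oxygen, and any antioxidants in the medium could consume some peroxide. These could affect the timing and size of the response, but the quiet controls and strong treated response show that the cells both tolerate the mounting and remain able to react.

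Could the oxidant fool the labels? NucView 488 releases a DNA-binding dye when caspase-3 or -7 cleaves it, and peroxide is not expected to mimic that cleavage. Bright, discrete nuclei accumulating over time are therefore good evidence of caspase activity. MitoView 633 depends on membrane potential, though its signal could also fall through bleaching or oxidation. The vehicle arm accounts for ordinary bleaching, and while some chemical dye loss is possible, depolarisation is the expected response to this oxidant and fits the independent rise in nuclear signal.

She can conclude that tert-butyl hydroperoxide induces caspase-3/7 activation consistent with apoptosis in these aggregates, accompanied by an apparent loss of mitochondrial membrane potential, and that imaging and mounting alone cause little apoptosis over 16 hours. The tenfold size and time course belong to these room-temperature conditions, and the experiment does not by itself prove that the mitochondrial change causes the caspase activation.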